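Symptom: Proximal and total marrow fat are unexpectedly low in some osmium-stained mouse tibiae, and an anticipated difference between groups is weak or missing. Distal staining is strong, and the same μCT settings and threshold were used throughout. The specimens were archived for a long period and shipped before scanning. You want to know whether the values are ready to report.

Likely cause: Marrow may have escaped through a ruptured proximal cortex. This leaves distal fat unchanged, so strong distal staining cannot clear a specimen. Dividing by marrow volume also fails, because the emptied space is still counted.

Diagnosis: Hide the group labels, adjust contrast to reveal the decalcified wall, and scroll through every bone's original cross-sections. Leave interpolated contours off, since they can bridge gaps. Call a bone ruptured when a split accompanies missing or escaping marrow. Narrow vascular canals and sparse stain alone do not qualify. Count ruptures by group, sex and handling history. Within each sex and treatment, check whether ruptured bones read lower than intact ones proximally and overall, but similarly distally.

Remedy: Recalculate proximal and total results from intact bones. Retain undamaged distal regions if the comparison supports it. Show ruptured bones separately and give regional sample sizes. Where no intact bones remain, report lower bounds and treat null results as inconclusive.

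Prevention: Process promptly and scan before shipping. This is precautionary, as the roles of storage and transport remain unproven.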